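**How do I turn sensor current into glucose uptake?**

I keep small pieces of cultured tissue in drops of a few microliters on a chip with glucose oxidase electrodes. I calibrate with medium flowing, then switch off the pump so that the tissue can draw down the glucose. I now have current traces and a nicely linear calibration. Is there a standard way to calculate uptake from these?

**Best answer**

Before converting anything, repeat your recording with an enzyme-free, hydrogel-coated electrode in each drop, and leave some drops without tissue. Your sensor actually detects hydrogen peroxide made by the enzyme. With the pump off, peroxide can linger for hours, so dividing by the slope overstates glucose and understates uptake.

Some chips barely suffer from this. Use your calibration if the enzyme-free current stays comparatively small and empty drops read correctly after allowing for evaporation. Otherwise, model glucose and peroxide together:

1. Measure the clearance constant kP by stopping flow on peroxide alone.
2. Record tissue for hours, tracking volume V. Correct background-subtracted current as y = I·V/V0, where V0 is the starting volume.
3. Fit y = a·exp(−kP·t) + c·exp(−kt). The exponent that differs from kP describes glucose loss.
4. Remove the sensor's consumption: kS ≈ k − S/(F·V0), with calibration slope S and Faraday's constant F.

For starting concentration C0, uptake is kS·C0·V0·exp(−kt). This assumes first-order uptake at low glucose and lacks independent validation, so assay some harvested drops too.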